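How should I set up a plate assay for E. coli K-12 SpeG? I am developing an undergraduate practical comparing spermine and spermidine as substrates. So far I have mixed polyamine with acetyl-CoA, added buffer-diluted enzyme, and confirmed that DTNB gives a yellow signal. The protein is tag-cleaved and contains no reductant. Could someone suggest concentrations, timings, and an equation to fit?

Your signal comes from CoA released during acetylation, at a rate that depends on the enzyme's state. Polyamine also binds between SpeG subunits and may prime it. Adding polyamine-free enzyme last can understate efficiency about a thousandfold and make spermine curves sigmoidal. **Keep polyamine with the enzyme throughout, and add acetyl-CoA last.**

1. Make 70 mM Bicine pH 8.0, 40 mM NaCl, 0.01% Triton X-100. Omit albumin, which can be acetylated.
2. Dilute SpeG to 100 µg/mL in this buffer plus 4 mM test polyamine. Freeze aliquots at −80°C.
3. Prepare a 40× stock in buffer with 0.4 mM polyamine, aiming for final monomer concentrations of 1 nM for spermine or 2.5 nM for spermidine.
4. Dilute twentyfold into buffer containing twice each final polyamine concentration, up to 1.5 mM final. Count the 10 µM final carryover.
5. Pre-incubate 50 µL per well. No duration is established, so extend it until rates level off.
6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow up to five minutes at 22°C, cutting time or enzyme to approach 10% consumption.
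7. Stop with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 405–412 nm against matched enzyme-free blanks and thiol standards.
8. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K its half-saturating value, and compare with n = 1.

Recheck handling if K is millimolar or spermine looks sigmoidal, although spermidine can remain cooperative. The evidence covers few homologs, and other assay conditions may explain part of the gain, so have students compare primed and unprimed enzyme with everything else matched and report the order of addition.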